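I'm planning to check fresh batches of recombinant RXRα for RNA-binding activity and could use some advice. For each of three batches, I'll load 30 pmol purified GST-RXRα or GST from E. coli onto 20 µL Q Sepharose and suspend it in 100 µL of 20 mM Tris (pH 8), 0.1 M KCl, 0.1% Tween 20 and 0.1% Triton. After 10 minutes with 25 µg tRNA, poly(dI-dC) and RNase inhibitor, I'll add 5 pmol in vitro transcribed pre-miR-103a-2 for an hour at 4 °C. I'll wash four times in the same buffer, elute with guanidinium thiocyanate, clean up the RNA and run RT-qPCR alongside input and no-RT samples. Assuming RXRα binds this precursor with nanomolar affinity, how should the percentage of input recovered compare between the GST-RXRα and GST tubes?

The comparison depends on RNA staying on the beads only when the protein holds it there. A little sticking to GST or the matrix would normally be covered by your GST control, but Q Sepharose is a strong anion exchanger. At pH 8 and 0.1 M KCl it binds RNA tightly by itself, and washes in the same buffer with nonionic detergents won't remove it.

The tRNA is unlikely to block this, because 20 µL of resin can hold roughly hundreds of micrograms of nucleic acid, well above your 25 µg. Your precursor, roughly 0.1 µg, will be captured in both tubes and then released by the guanidinium. Even nanomolar binding to RXRα can add little when the resin already takes nearly everything.

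Use glutathione Sepharose instead, which holds the proteins by their tags and should let an active batch show enrichment over GST. With Q Sepharose, expect a high and similar percentage of input in both tubes, whether or not the RXRα is active.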